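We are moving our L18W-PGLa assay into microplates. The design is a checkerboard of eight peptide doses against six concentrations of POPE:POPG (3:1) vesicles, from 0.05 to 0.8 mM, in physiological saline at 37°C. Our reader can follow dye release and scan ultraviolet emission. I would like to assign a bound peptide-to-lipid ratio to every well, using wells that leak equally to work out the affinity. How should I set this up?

For this peptide and lipid mixture, equal-leakage fits return apparent partition coefficients as much as eight times those from tryptophan emission. Either readout could misstate binding, so build in an independent measurement.

Choose two or three checkerboard compositions, remove the vesicles by ultrafiltration, and assay the filtrate for peptide. Match buffer, temperature and incubation time, and filter lipid-free peptide to measure recovery. Compare both optical estimates at exactly those compositions.

For the emission estimate, duplicate the checkerboard without dye in a UV-compatible plate. Incubate for an hour with mixing, excite at 280 nm, and subtract vesicle-only wells. Fit a peptide standard in buffer with one log-normal band near 355 nm. Keep that position and width for each sample, freeing the amplitude and adding an adjustable band near 330 nm. Multiply the standard's concentration by the sample-to-standard free-band amplitude ratio to get free peptide. Subtract this from the total and divide by lipid.

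Scan every composition, because the spectral coefficient changes non-monotonically along both rows and columns. Assign ratios from those scans, letting the filtrates overrule them where they differ.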